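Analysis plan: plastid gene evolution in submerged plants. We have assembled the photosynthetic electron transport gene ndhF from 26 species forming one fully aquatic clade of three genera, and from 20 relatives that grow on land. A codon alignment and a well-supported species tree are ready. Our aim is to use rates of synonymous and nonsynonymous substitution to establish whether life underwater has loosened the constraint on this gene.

We will use RELAX, which fits ω(test) = ω(reference)^K, where ω is dN/dS. K below 1 indicates relaxation, and K above 1 indicates intensification. A fit to all aquatic branches will be provisional, because one genus could produce significant intensification overall while another is relaxed.

1. Before testing, we will fix the three genera as partitions, map verified disabling mutations and mask disrupted codons.
2. Each genus, with its internal branches, will be tested against the explicitly labelled land plants. The other two genera will remain unlabelled, and p-values will receive a Holm correction.
3. The direction of K in each genus will decide what we report. Agreement will justify the combined estimate. Conflict will mean reporting by genus and repeating the combined fit without the apparent driver.
4. We will check the results against the mutation map and branch-model dN/dS, then rerun without any pseudogenes.

We will not divide groups down to a few short branches. Nonsignificant tests will count as inconclusive, and relaxation alone will not be called loss of function.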